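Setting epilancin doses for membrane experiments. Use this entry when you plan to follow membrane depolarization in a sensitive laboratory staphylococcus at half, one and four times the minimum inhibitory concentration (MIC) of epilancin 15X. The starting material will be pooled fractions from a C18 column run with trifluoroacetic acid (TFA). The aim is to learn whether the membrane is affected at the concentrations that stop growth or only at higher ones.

Every dose depends on the MIC, and that value comes out much too high if the fractions are merely dried and dissolved in water. Repeated lyophilization from dilute HCl brings it down. Removal of trifluoroacetate is the likely reason, although better solubility or less aggregation could contribute. Reserve four to five days.

1. Add enough water for the fractions to freeze well, and lyophilize them. This removes solvent and free TFA but leaves trifluoroacetate paired with basic residues.
2. Dissolve the solid in 2 mM HCl, starting with 3 mL per mg. That gives about two equivalents per basic group for a 3 kDa peptide with eight such groups. Do not use much stronger acid, which can damage dehydroamino acids.
3. Freeze in liquid nitrogen and lyophilize overnight. HCl turns trifluoroacetate into volatile TFA, leaving the peptide as its chloride salt.
4. Perform steps 2 and 3 at least three times in all. Protect this part of the schedule above all, because three rounds work and the minimum is not established.
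5. Dissolve in sterile water and measure the concentration. An earlier weight no longer applies, because the salt has changed and some peptide has been lost.
6. Check the mass by mass spectrometry to confirm that the peptide is intact. If you intend to report that trifluoroacetate is absent, also measure it by fluorine NMR or ion chromatography.
7. Determine the MIC with twofold dilutions from 20 to 0.01 µM. Expect less than about 1 µM for sensitive staphylococci. Changing the test species can move the value more than tenfold, so a higher MIC need not mean that the exchange failed.

Prepare every batch this way so that doses remain comparable. Calculate the three doses from the MIC of the exchanged peptide, and use that same stock for the membrane measurements.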